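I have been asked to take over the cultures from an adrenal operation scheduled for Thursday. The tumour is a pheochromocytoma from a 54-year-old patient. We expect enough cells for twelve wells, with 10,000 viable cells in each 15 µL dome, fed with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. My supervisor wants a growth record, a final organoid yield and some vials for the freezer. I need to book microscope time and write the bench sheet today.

My first thought is to photograph each dome and its rim, then freeze whatever grows there. But these cells can migrate out and form organoids on the surrounding floor from about day 14. Inside, they can form a web by week three that contracts into a dense cluster by week four. I could end up freezing that cluster and throwing away the organoids. My bench sheet has to cover the whole well.

1. I will book wall-to-wall 4× tile scans for Thursday and every week afterwards, including the floor and the full dome depth. I will mark the starting outline and add 10× or 20× pictures of anything growing.
2. Before each feed, I will look outside the dome for attached and loose organoids. I will pipette by hand from a bare spot and check the old medium before discarding it.
3. My sheet needs three columns, for outside organoids, organoid-like structures inside, and dense clusters. I will use our fixed size cutoff and exclude clumps already present on Thursday. Yield will be organoids divided by 10,000, reported with location and day, with clusters omitted.
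4. At harvest, I will save the medium and rinse the floor first, and only then dissolve the gel. Clusters get separate tubes, because they share markers with organoids but their role is unknown.
5. I will rescan each emptied well and reconcile recovery with my count.

I must not give up at six weeks, as first passage may take up to nine. I also need an aliquot to compare with the tumour for synaptophysin, chromogranin A, SOX10 and nestin, expecting weaker chromaffin staining.

The evidence for this pattern is slim, and this patient's cells may differ, so my scans will decide where I look. Recovery after freezing is unproven, so I will test-thaw a vial before promising anyone a usable stock.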